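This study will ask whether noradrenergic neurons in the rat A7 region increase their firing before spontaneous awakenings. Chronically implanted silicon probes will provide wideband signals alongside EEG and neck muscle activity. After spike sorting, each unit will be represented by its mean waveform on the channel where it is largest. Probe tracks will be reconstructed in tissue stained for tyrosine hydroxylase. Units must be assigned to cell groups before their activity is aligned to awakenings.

Classification will use relative trough delay, since absolute widths overlap between cell types and notches are often missing. After filtering at 0.3–3 kHz and orienting peaks upward, we will divide onset-to-trough time (D3) by the time from onset to the post-peak baseline crossing (D2). This cancels uniform stretching. Units exceeding about 1.7 at sites among stained neurons will count as putative noradrenergic. Because that value rests on limited glass-electrode evidence, an analyst blind to firing will move it to the gap in our ratio histogram. If no gap appears, units will remain unclassified.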